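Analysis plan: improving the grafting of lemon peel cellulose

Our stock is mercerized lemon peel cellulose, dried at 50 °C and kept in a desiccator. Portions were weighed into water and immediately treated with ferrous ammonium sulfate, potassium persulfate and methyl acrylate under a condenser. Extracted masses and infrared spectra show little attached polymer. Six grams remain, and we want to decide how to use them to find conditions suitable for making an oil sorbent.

The usual response would be to degas the water and reduce the iron to protect the radicals, but neither helps reagents enter a fiber whose pores have probably closed on drying. Lack of swelling alone can remove nearly all the yield.

We will therefore begin by stirring three 0.5 g portions in 100 mL of water each for 24 hours at room temperature, leaving three others dry until use. Soaked portions will react in their soak water. Both groups will receive identical equimolar iron and persulfate doses and 0.24 mol/L monomer, with two hours at 60 °C under air, using condensers in a hood.

The outcome is the dry mass gain after washing and 72 hours of acetone Soxhlet extraction, expressed as a percentage of starting dry mass. An advantage well beyond replicate scatter will make soaking standard. Since the best duration is unknown, remaining stock will go to longer soaks until the gain plateaus. If grafting stays poor, we will examine temperature, persulfate and reaction time before spending fiber on nitrogen.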